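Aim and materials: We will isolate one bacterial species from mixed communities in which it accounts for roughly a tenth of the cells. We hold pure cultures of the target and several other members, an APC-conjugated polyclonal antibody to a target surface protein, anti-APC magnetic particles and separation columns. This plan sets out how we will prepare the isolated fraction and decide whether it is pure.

The usual first choice would be to capture the cells, wash the column well and report the percentage of APC-positive events. However, other species can adhere to the target throughout washing, and a mixed clump is recorded as a single positive. We will therefore use trypsin after bead binding to release attached cells before they reach the column.

Preparation: Cells will receive antibody for 15 minutes at room temperature and be washed at 13,000 × g for 5 minutes. The pellet will be taken up in 100 µL PBS containing 2 mM EDTA and 3% heat-inactivated fetal bovine serum, and held with 10 µL particles for 15 minutes at 4 °C. After a wash in separation buffer at the same settings, all supernatant will be removed, as residual serum inhibits trypsin.

Digestion and capture: Cells will spend 15 minutes at 37 °C in about 500 µL of 0.25% trypsin-EDTA. We will load them onto a conditioned column in the magnet, collect the flow-through, wash three times with separation buffer and elute in 500 µL away from the magnet.

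Validation: Fluorescence and capture can withstand this treatment, but support is limited to one strain and antibody. We will first divide a labelled sample and omit trypsin from half. Both eluates and flow-throughs will undergo cytometry, with gates drawn from pure cultures because polyclonal antibodies can stain some non-target cells dimly. Microscopy will be used to check that labelling remains on the surface.

Decision rule: We will adopt the digestion if non-fluorescent eluate events decrease and target recovery is maintained. If recovery decreases, we will repeat with a shorter incubation. Any claim of purity will also require plating and sequencing. Samples in which the target is rare will need separate validation, since that use is untested.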